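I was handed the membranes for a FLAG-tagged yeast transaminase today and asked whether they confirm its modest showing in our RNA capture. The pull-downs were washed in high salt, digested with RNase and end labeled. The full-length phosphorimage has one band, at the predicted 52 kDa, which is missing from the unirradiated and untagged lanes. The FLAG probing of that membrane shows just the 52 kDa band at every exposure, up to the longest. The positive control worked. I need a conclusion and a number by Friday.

Could a scarce form be doing the binding? That becomes a concern when label runs away from the bulk protein, where it could sit on a faint tagged species and be mistaken for a contaminant. I would then score each species separately and test for cleavage in the lysate. Here, though, the only label lies on the only FLAG band, even at long exposure, so the ordinary reading holds. I will divide the background-subtracted counts at 52 kDa by the unsaturated FLAG signal and report that the transaminase crosslinks to RNA.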